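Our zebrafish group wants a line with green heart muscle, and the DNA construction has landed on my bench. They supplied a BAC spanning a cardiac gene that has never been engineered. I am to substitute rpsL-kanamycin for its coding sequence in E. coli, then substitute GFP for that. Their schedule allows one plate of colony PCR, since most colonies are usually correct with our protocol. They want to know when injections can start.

Usual efficiency cannot set that date. A cassette facing one way can leave no stable BAC to recover, even though it drives its own expression and will be discarded. Human transthyretin needs it facing against the gene. The cause is unknown and that lone example cannot predict a fish locus, so my most useful move is to make both directions together.

My homology arms will be the 50 bases preceding the start codon and the 50 following the stop. I will attach them to 24-base cassette-binding segments, placing the cassette's promoter beside the upstream arm in one product and beside the downstream arm in the other.

Each gets its own 96-well screen, with primers matched to its two junctions. Positives need a restriction digest on a pulsed-field gel. I will then electroporate their DNA into fresh streptomycin-resistant cells, selecting for backbone and cassette, to shed unmodified BACs. Once a version regrows intact and streptomycin sensitive, I can exchange it for GFP, aligned with the cardiac gene, and offer a date.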